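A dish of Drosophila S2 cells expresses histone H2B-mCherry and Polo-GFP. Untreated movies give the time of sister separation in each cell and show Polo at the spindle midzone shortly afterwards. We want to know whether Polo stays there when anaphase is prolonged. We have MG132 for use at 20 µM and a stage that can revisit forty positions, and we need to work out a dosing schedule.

Each movie records a race between protein destruction and drug action. Drug added at time A acts at A + L, where L is its lag. Arrest requires inhibition near onset, T, after securin destruction but before cyclin B runs out. Hence T − A ≈ L. In U2OS and RPE1 cells, L is nearly zero, so dosing at onset works. In S2 cells it is roughly 30–60 minutes, beyond our ability to forecast T. Therefore fix A by dosing many marked metaphases, then retain those separating 30–60 minutes afterwards. This estimate is thinly supported, so verify that their chromatids stay condensed.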